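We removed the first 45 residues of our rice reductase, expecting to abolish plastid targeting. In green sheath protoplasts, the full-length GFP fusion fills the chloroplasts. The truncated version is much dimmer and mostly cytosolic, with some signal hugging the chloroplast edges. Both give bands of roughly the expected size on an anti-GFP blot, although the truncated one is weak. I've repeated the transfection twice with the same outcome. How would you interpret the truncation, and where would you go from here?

You've probably abolished import, and the truncated protein is dim because it's unstable in the cytosol or poorly translated. The rim could be cytosol squeezed around chloroplasts, envelope binding or chloroplast autofluorescence, which can form a green outline that competes with dim GFP.

1. Image untransfected protoplasts at the truncation's settings, since rims there are background. Before claiming envelope binding, use lifetime imaging or spectral unmixing to confirm the rim is GFP.
2. If it is, co-express free mCherry. Matching rims indicate cytosol, while GFP enrichment suggests envelope association.
3. Check the cleavage site with TargetP. If you cut into the mature enzyme, it may misfold, so remake the deletion at that site with a good start codon context.
4. Try 20 to 50 µM MG132 for 4 to 6 hours. A stronger band supports proteasomal turnover.
5. Fuse residues 1 to 45, and a longer version, to GFP to test sufficiency.

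If a confirmed GFP rim stays ambiguous, treat isolated intact chloroplasts with thermolysin, which spares imported protein. Band size alone won't help, since processed full-length protein may match your truncation.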